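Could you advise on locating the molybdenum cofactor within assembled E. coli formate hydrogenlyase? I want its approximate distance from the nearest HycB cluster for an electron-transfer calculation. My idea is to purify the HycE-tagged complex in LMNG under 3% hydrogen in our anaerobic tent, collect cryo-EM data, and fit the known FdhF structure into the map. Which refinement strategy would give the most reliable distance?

Your distance depends on keeping FdhF, which carries the molybdenum, and the tent preparation will shed nearly all of it despite excellent hydrogenase activity. If, as seems likely, reduction weakens its binding, the hydrogen itself is working against you.

Purify in air instead, accepting partial occupancy, an impaired [NiFe] site and around 20-fold slower hydrogen uptake. Confirm the co-eluting 80 kDa band by mass spectrometry. Then select FdhF-bearing particles, refine locally around FdhF and HycB, and fit your model. Use that distance in the calculation, stating that it describes the air-exposed assembly.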